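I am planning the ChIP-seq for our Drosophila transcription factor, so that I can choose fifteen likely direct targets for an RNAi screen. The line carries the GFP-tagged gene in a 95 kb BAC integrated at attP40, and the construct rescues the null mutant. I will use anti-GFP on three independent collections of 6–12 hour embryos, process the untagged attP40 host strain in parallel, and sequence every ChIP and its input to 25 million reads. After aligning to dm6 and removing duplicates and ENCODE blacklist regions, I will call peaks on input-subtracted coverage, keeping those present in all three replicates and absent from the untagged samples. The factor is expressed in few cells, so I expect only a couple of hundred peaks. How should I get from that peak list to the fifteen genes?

With only a couple of hundred peaks, a small cluster of artifacts could take several of your fifteen places, so think about what could survive your filters. Sporadic noise should fail the three-replicate rule. Antibody cross-reactivity and generally sticky promoters should mostly appear in the untagged strain, and the blacklist handles the familiar repeats.

The host strain, though, lacks the BAC. Your tagged line carries extra copies of 95 kb of genome, and those reads will align to the native locus in dm6, covering your factor's gene and its neighbors. With a homozygous insertion and both native copies present, you have about twice the DNA there. Subtracting input doesn't cancel that multiplication. A background bump of fifteen reads over ten becomes thirty over twenty, so the difference doubles while the enrichment stays the same. It could cross your threshold in every replicate and stay below it in the untagged samples.

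Because few cells express the factor, most of your chromatin contributes only background, and real peaks may be modest enough for these bumps to compete. Deeper sequencing would only make the bias more reproducible. The result would also look appealingly like autoregulation and control of neighboring genes. I am confident of the bias, though less sure how many peaks it will produce.

Elsewhere, I wouldn't assume that the tallest peaks mark the most responsive genes. Height partly reflects how many cells have the site bound, and a strong site may stay occupied after partial RNAi while a weaker one empties. Once a peak is convincing, its context tells you more than extra height does.

So rescore the peaks as fold enrichment over their own input, and leave the BAC interval out of this selection. Assign the remaining peaks to nearby promoters or to genes with known enhancers at those sites. Favor genes expressed in your factor's cells at 6–12 hours, then those with its motif near the summit, if the motif is known. Take the top fifteen, using enrichment to break ties.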